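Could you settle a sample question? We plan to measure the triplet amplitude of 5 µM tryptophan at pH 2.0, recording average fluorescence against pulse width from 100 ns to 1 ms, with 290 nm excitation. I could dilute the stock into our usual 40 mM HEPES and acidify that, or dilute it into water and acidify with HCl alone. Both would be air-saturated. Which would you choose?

You will be reading one process from a change in brightness while the molecule is poised between two forms that differ in brightness themselves. If light disturbs such a balance, the readjustment enters the curve. If it also runs at the speed of the process you want, a fit will confuse the two.

At pH 2, tryptophan is a mixture of dim cations and brighter zwitterions. Excitation probably makes the carboxyl group more acidic, so that the bright form accumulates. In HCl alone, fluorescence rises over about 0.5–10 µs, opposing the triplet's decay at 1–3 µs. You would report too small an amplitude, or none.

Choose the HEPES. Although pH 2 is far outside its usual range, 40 mM makes the rise negligible, evidently by speeding proton exchange about fortyfold. Use 0.477 g per 50 mL, and titrate with HCl before making up to volume. Then run a series from 0 to 40 mM at your highest irradiance. A small rise can hide inside a falling curve, so accept the amplitude only when the rise has gone and further buffer no longer changes the shape.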